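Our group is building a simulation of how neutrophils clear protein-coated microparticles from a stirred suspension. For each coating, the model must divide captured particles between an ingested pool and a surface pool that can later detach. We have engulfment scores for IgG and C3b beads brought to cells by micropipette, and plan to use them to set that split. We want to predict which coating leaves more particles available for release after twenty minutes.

The prediction depends on the split, and pipette scores cannot supply it. They describe handled cells given an imposed contact. Such cells readily engulf both coatings, whereas suspended cells leave many C3b beads outside. Your model could thus greatly underestimate the C3b surface pool. The cause is unsettled and no general conversion factor is available, so measure the split in suspension.

Suppose an average cell carries I internal and E external beads, each of brightness b, unchanged by ingestion. Its signal is U = b(I + E). A quencher confined to the outside reduces external brightness to a fraction r, giving Q = b(I + rE). Writing f = I/(I + E) and dividing yields Q/U = f + r(1 − f). Hence:

f = (Q/U − r)/(1 − r).

This requires means, which scale with bead number. Percent positive does not.

To obtain the terms:

1. Tag beads covalently with an Atto647 oligonucleotide and opsonize to equal densities, keeping an unopsonized control.
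2. Shake about ten per cell in serum-free medium at 37°C for your twenty minutes, with coatings titrated below the uptake plateau.
3. Ice and halve each sample. Treat for ten minutes on ice with either buffer or complementary BlackBerry Quencher oligonucleotide at 1 µM final, then fix.
4. Record cells and free beads in the same cytometry run. Background-subtracted means of all neutrophils give Q and U. The separately gated beads give r, their quenched signal over their unquenched signal, which should be almost zero.
5. Calculate f by coating within each donor, and fit the model's surface share at twenty minutes to 1 − f.

Confirm locations by confocal imaging. Cross-check the ranking by scoring adhesion and spreading separately after 30 minutes on coverslips with matched coatings. Pipette recordings can still inform pull-in mechanics, but match bead size, temperature, antibody source and cell isolation before combining assays. These parameters may not hold for microbes.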